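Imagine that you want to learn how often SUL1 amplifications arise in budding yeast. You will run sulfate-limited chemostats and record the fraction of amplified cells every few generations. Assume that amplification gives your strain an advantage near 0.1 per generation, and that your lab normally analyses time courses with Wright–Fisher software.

What should you expect from that software?

It recovers the advantage, but on simulated chemostat sweeps this strong its rates run three to five times high.

Would closely matching the early sweep validate the rate?

No. Wright–Fisher and chemostat models both match real early sweeps while disagreeing severalfold on rate.

How should you proceed?

Simulate sulfate inflow, outflow and uptake, with Monod growth for ancestral, amplified and other beneficial genotypes. Draw Poisson divisions, washouts and mutations in small steps, fit by simulation-based inference, and take the SUL1 rate from that fit.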